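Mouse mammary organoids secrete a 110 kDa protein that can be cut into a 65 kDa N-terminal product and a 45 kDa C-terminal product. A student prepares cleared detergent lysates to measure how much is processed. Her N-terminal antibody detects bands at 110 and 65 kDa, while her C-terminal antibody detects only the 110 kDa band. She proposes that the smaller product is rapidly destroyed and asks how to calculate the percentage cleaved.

Search the fractions left out of the lysate before proposing destruction or calculating a percentage.

**Question 1. What do the present blots establish?**

The 65 kDa band, if specific, indicates cleavage. Its partner could have been degraded, released into the medium, or left in insoluble material. Good extraction of the precursor does not guarantee extraction of its products.

Slit in fly embryos illustrates the difficulty. Some labs see its C-terminal fragment at about 80 kDa without collagenase, whereas elsewhere it rarely shows until digestion exposes it at about 40 kDa. The disagreement is unexplained, and the evidence for matrix binding is thin. She must test her own protein and look beyond its predicted size.

**Question 2. How should she search?**

She should record her lysis conditions, then blot the culture medium and a hot SDS extract of the detergent-insoluble pellet.

Next she can adapt the embryo procedure, starting with about six strokes of a loose Dounce pestle, without twisting, in 500 µL of suitable medium. Tubulin in that medium suggests damage and calls for fewer strokes. After five minutes at 4,000 × g, she keeps the medium to blot, concentrating it only with a cutoff well under 45 kDa.

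She resuspends PBS-washed cells in 20 µL of PBS and adds 2 µL of type VII collagenase at 10 mg/mL. A duplicate receives no enzyme. Both stand for 20 minutes at room temperature and are spun for seven minutes at 4,000 × g. She blots the supernatants and lysed pellets.

**Question 3. If digestion reveals the product, what can she conclude?**

The result fits matrix retention, provided collagenase does not produce that band from soluble precursor. Some degradation remains possible. She may estimate steady-state percentage cleavage as 100 × fragment / (fragment + full-length) only after showing comparable recovery and detection of both forms.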